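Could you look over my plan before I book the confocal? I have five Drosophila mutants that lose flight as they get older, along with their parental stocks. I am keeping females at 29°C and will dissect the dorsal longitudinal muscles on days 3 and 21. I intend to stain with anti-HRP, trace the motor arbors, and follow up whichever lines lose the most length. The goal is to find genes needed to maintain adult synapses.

Rank the lines by loss of synaptic markers, because your present rule could discard all five. HRP shows membrane with or without intact synapses, and in mutants like yours, deteriorating arbors often lengthen or stay the same size.

1. Add Synapsin and dPak antibodies at both ages, leaving primaries on for 48 hours at 4°C.
2. Sample a constant volume, such as thirty 1 µm slices from the anterior surface of fiber D.
3. Trace branches and mark boutons with only HRP visible, so that boutons lacking markers still count.
4. Fix thresholds from young controls, then calculate 100 × positive boutons / all boutons for each marker. This is your main result.
5. Report density as 1,000 × boutons / length in µm, alongside raw counts, since growth dilutes density.
6. Test the genotype-by-age interaction against each parental stock, allowing length to move either way.

Pursue lines that lose markers faster than their controls. Measure flight at both ages too, since marker loss does not prove functional failure. The supporting evidence is limited, so let a pilot set your sample size.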